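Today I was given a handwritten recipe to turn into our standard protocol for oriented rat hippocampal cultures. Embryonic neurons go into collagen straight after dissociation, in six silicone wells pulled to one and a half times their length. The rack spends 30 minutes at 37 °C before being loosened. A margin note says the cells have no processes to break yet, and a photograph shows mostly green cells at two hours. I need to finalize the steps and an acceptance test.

Having no processes does not protect these neurons. Loosening the rack after gelation can leave few alive three days later, however green that photograph looks. My version will move loosening ahead of the incubation, to about five minutes at room temperature, when short fibrils are just emerging. That matters more than reducing the pull, since the same strain then gives living, aligned cultures. The last safe moment is unknown, so I will specify the earliest release that aligns labelled collagen. Acceptance will require day 3 live/dead and metabolic results comparable to unstretched wells.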